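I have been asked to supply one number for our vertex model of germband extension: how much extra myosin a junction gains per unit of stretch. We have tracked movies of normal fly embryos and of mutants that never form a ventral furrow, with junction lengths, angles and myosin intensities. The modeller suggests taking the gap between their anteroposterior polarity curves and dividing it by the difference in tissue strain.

Whatever I put in that numerator, the model will treat as recruitment. Yet the furrow can swing already bright junctions towards the dorsoventral axis, lifting an axis-based curve with no new myosin. A vertex model rotates junctions by itself, so I would be counting rotation twice.

I need a numerator that ignores direction. For every cell and frame, I'll fit mean junction intensity to m + a·cos2θ + b·sin2θ, with θ measured from the anteroposterior axis, and take A = √(a² + b²) before any averaging. Then I'll compare A and dA/dt between genotypes, timed from extension onset, with embryos as replicates. The tilt, |½·atan2(−b, −a)|, goes to the modeller separately.

Before offering a coefficient, I also want to see junctions along the pull gaining density faster while stretching than their unstretched counterparts at that stage. If only tilt differs, I'll hand over a confidence interval that includes zero. Labs disagree about stretch-driven recruitment, so the value has to be checked against our own movies.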